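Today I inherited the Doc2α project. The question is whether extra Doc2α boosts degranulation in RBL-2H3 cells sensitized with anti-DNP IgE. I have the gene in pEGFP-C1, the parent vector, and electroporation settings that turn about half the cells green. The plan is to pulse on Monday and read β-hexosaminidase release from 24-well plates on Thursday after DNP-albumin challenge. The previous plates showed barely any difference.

Half my secreting cells will lack the construct, so any effect will look about half its size. Both plasmids carry neomycin resistance, and one day of selection can give nearly 90% positives. I will double the cells, let them recover for 24 hours, and keep both groups in 0.6 mg/ml G418 from Tuesday to Wednesday, hours 24 to 48. Then I will wash, replate equal viable numbers and sensitize for Thursday. Evidence for this shortcut is narrow, so I will check the green fraction with and without drug by cytometry.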